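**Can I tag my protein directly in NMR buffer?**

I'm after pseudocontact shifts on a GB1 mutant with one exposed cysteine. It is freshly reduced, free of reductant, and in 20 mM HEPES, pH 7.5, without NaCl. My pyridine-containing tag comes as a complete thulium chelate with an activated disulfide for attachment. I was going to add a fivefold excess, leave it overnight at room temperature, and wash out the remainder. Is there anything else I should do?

Your plan is fine. Low salt and dilute reagent become a problem when you build the metal site on the protein, by condensing free cysteine onto both nitriles of an attached dicyanopyridine. That slow reaction calls for 300 mM NaCl and 0.5 M aminothiol. Your chelate arrives fully assembled and attaches by disulfide exchange, so there are no nitriles to convert. Keep your buffer and your fivefold excess, and leave out free thiols and TCEP, which would cleave the linkage. Then remove unreacted tag, confirm the intact mass, and record your spectra.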